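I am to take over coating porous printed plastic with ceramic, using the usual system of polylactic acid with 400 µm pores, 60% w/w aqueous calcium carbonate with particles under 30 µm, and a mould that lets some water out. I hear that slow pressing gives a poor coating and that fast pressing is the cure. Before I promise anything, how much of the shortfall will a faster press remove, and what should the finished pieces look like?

Pressing at 100–200 mm/min should remove the part of the shortfall that comes from speed. Uptake grows as the press gets faster and levels off near 100 mm/min, with ceramic at roughly 6–8% of the finished weight. More speed buys nothing after that.

I can't turn this into a promise of twice or ten times as much ceramic. The sparse coating at 1–5 mm/min is known from bench experience, with no figure attached. Nor will the coating be complete, since I should expect about 60% of the surface to be covered.

My procedure will be as follows.

1. I will compress a spare scaffold and pick a peak force below yield, so that the real ones keep their shape. Nominal pressure is force over bore area, which makes 1200 N in a 12 mm bore about 10 MPa.
2. I will weigh each dry scaffold and add 1 mL of slurry for a piece 9.8 mm wide and 7 mm tall.
3. I will press at 100–200 mm/min directly to that force, since partial dewatering is enough. A spare goes first, and if it overshoots I will try a lower stop trigger.
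4. I will unmould with the packed powder left on as support, and heat for 45 minutes at 155 °C, just above the melting peak. A full hour would narrow the pores below 300 µm.
5. I will cool the pieces, sonicate them in water for 30 minutes and dry them.
6. I will divide mass gained by final mass, and section one piece to look for particles inside.

The pores should finish near 350 µm. Halving the lost width suggests a layer of 10–30 µm, but that assumes the narrowing is all ceramic, and polymer flow could contribute.

I will press at 150 mm/min and quote an expected 6–8% ceramic, without claiming any particular fold improvement.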